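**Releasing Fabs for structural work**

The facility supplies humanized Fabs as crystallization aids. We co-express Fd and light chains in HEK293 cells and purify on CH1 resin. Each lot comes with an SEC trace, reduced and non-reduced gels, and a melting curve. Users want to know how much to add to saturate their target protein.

Capture is through CH1, so nothing in this workflow requires a light chain. Some Fd chains bypass BiP retention as stable homodimers that imitate Fab in all these checks. This occurs in CHO cells, and rates in HEK293 are not established, so test directly.

1. Run non-reduced intact LC-MS, because it reveals pairing. Look for Fd–light, Fd–Fd and light–light, deducting 2 Da per disulfide and accounting for modifications. Do not certify a lot as Fab without this step.
2. Express and purify Fd alone, because abundant dimer identifies a susceptible sequence and supplies a standard.
3. Measure the lot's calibrated molar Fd:light ratio, R, after reduction. With only Fab and Fd dimer present, discount the concentration by the fraction (R−1)/(R+1), because dimer is not expected to bind the target.
4. Remake affected lots with extra light-chain plasmid, because this favors correct pairing.
5. Confirm intact mass and binding again, because the remedy may be incomplete.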